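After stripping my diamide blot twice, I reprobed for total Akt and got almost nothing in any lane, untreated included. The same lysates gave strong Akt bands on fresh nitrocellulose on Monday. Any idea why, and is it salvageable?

Most likely the two strips took much of the protein off the membrane. Nitrocellulose tolerates stripping poorly, especially with heat and SDS. Diamide isn't the explanation, since the untreated lane failed too, and Monday's blot shows that the lysates contain plenty of Akt.

Rinse the membrane in water and stain with Ponceau for five minutes, comparing it with any image you took after transfer. Blocker adds background, so look for distinct bands. Then work through these possibilities:

1. If the bands are faint or gone, the protein has been lost and you need a new gel. Prestained markers can survive stripping, so a visible ladder isn't much reassurance.

2. If the bands look good, leftover stripping buffer may have damaged the antibodies. Wash six times for ten minutes in TBST, until any mercaptoethanol smell is gone, reblock for an hour, and incubate overnight at 4 °C in fresh primary, typically 1:1,000.

3. The detection may have failed, particularly if you reused the primary or got azide into the HRP secondary. Use fresh secondary and ECL, and process Monday's membrane alongside if you kept it. If that works and the stripped one stays blank despite good Ponceau staining, the epitope is probably damaged. A polyclonal Akt antibody might still see it.

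One reprobe is worthwhile if the protein is there, but I'd rerun anyway for anything quantitative, because stripping losses can be uneven. Load 20 to 30 µg per lane on duplicate gels, probe one for total Akt and the other for your first target, and normalize each to its own total protein stain. If that target is phospho-Akt, two-color fluorescence with primaries from different species gives you both on one membrane.

If lysate is scarce and you must strip, use PVDF, probe the weakest target first, and strip once with glycine buffer at pH 2.2 for two ten-minute washes at room temperature. Check with secondary alone before reprobing.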